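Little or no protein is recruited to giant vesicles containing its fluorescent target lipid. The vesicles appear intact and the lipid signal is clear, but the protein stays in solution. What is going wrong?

My best bet is that the fluorescent lipid isn't being presented in a form the protein recognises. A bright rim shows that the dye is there, but a headgroup label can block the binding site, and a chain label such as NBD can loop up to the surface and distort presentation. Without knowing the protein and lipid, I'd work through the causes in this order:

1. The label interferes. Use unlabelled, long-chain target lipid, with 0.1% of a separate membrane dye to see the vesicles.
2. There is too little target, or the surrounding membrane is wrong. An amount that images well can be far too little to recruit protein. For a phosphoinositide, try 5 mol%, and add 20% PS, since many domains also need background negative charge. Use the vesicles the same day.
3. The buffer weakens binding. Start with 20 mM HEPES, pH 7.4, and 50 to 100 mM NaCl, osmotically matched. Avoid phosphate with phosphorylated headgroups, and include calcium only if the protein needs it.
4. The protein is inactive or too dilute. Spin it, titrate from 50 nM to 5 µM, and block the glass with casein. If it is labelled on lysines, try a single cysteine or fluorescent fusion instead. Use confocal imaging, since free protein can hide a weak rim.
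5. The protein needs curvature or packing defects, which giant vesicles largely lack. Try adding 20 to 30% DOPE, or use small liposomes.

The quickest way to separate these is to compare vesicles containing labelled target, unlabelled target and no target, using your protein and a known binder. Binding only to unlabelled target implicates the dye. If only the known binder works, look at your protein and its requirements, and if neither works, suspect the lipid stock, its incorporation or the buffer.

As a fallback, test unlabelled protein by flotation with 100 nm liposomes. When a rim does appear, image vesicles without protein at the same settings, because lipid dye bleed-through looks just like recruitment.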